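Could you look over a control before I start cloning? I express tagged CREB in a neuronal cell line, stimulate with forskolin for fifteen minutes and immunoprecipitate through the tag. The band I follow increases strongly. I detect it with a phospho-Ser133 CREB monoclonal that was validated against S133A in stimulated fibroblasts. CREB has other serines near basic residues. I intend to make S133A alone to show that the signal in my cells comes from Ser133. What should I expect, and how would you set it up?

Your antibody is specific to one site and has already been validated against the matching mutant. Expect S133A to abolish the tagged band.

Single mutants tend to keep their signal when a general motif antibody, such as an Akt-substrate antibody, is used on a protein phosphorylated at several basic sites. Those reagents accept partial matches. Yours recognizes phosphorylated Ser133 in its particular surroundings, so the other serines give you no reason to build combined mutants.

1. Make S133A in the same vector as wild type and sequence the insert.
2. Express both constructs at similar levels, and include an empty-vector sample to establish background.
3. Treat each with vehicle or forskolin for your usual fifteen minutes. Lyse cold with phosphatase inhibitors.
4. Immunoprecipitate through the tag and run all samples on one gel. Probe for phospho-Ser133 and for the tag, keeping both signals within the linear range.
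5. Quantify at the position of the tagged protein. Endogenous CREB can dimerize with your construct and come down with it, and many of these antibodies also recognize the equivalent site on the smaller ATF1. If you cannot resolve them from tagged CREB, denature and dilute the lysate before the pull-down.
6. Divide each phospho-signal by its tag signal and subtract vehicle from forskolin. Divide the S133A difference by the wild-type difference. This ratio should be close to zero.
7. Check that endogenous CREB responded in the input lysate from the S133A cells, which shows that the stimulation worked, and repeat with independent cultures.

If the mutant is well recovered and its band is gone, you can assign the signal to Ser133. Should you also want to name the kinase in these cells, test that separately with an inhibitor or knockout and a known substrate as a control.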